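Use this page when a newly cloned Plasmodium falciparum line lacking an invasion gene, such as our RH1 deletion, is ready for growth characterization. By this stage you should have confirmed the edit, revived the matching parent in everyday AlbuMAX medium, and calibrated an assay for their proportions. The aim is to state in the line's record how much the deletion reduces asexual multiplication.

1. Prepare matched media containing 10% non-immune, compatible human serum or 0.5% AlbuMAX II. Always run both, because AlbuMAX alone can make a severe defect look negligible.
2. Give each line two cycles in each medium, so switching effects fade.
3. Mix rings equally in replicate wells and sample for seven cycles, every cycle, since losers can disappear quickly.
4. Record each medium's cost as minus the slope of ln(knockout/parent) per cycle.
5. Verify with another serum pool and clone, as evidence beyond EBA-140 is sparse.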